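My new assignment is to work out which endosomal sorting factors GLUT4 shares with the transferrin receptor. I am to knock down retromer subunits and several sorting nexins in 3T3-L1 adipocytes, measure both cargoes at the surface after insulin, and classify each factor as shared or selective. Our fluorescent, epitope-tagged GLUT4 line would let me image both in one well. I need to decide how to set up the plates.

That line could make shared factors look selective for transferrin receptor. There is a 3T3-L1 reporter line in which the receptor responds to knockdowns about as it does in parental cells, while tagged GLUT4 largely misses the endogenous effects. Its mild overexpression, normal fractionation and Akt inhibitor response give no warning. Ours may or may not behave that way; I would have to compare Rab10 and Trarg1 knockdowns across both lines, then recheck important negatives in parental cells. I'll co-stain both endogenous cargoes in parental adipocytes instead, and measure total GLUT4 before calling anything a sorting defect.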